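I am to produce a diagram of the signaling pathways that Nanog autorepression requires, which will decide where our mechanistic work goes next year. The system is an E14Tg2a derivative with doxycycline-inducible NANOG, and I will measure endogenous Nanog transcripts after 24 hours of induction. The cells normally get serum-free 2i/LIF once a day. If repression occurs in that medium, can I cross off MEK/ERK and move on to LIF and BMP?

No, because crossing it off requires ERK to be inactive for all 24 hours. Fresh 2i gives me about 4 hours without detectable phosphorylated ERK (pERK), and from about 8 hours the signal builds again. CHIR99021 increases it dose-dependently even alongside PD0325901. Much of my induction would fall after that return.

For this response, the medium reverses the answer. NANOG represses its gene in 2i whether or not serum is present, but stops doing so with PD0325901 alone. The renewed ERK activity seems to be what keeps repression going. I could end up deleting a required pathway from the diagram and misdirecting a year's work.

First, I need cultures in serum/LIF with 1 µM PD0325901 and no CHIR99021, where pERK stays down for a full day. I will run plain serum/LIF beside them, give both at least two passages to adapt, and retain 2i for comparison.

Second, other groups' results are mixed, so I need to see the suppression in our cells. I will harvest all three conditions about 2 and 24 hours after a feed and probe one membrane for pERK and total ERK. Should both inhibitor conditions leak, I will try extra PD0325901 or shorter gaps between feeds, then reblot.

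Third, each medium gets wells with and without doxycycline. Starting Nanog levels differ among media, so my measure will be the ratio of induced to uninduced endogenous transcript within each one.

Fourth, I can ask whether FGF supplies the signal by using 2 µM SU5402 without CHIR99021. Deleting Fgf4 or Fgfr2 is an alternative, provided I allow for residual pERK.

Only repression that survives a whole day of verified suppression would justify removing the pathway. MEK/ERK stays on my draft diagram, and I will split cells into the two serum media at the next passage.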